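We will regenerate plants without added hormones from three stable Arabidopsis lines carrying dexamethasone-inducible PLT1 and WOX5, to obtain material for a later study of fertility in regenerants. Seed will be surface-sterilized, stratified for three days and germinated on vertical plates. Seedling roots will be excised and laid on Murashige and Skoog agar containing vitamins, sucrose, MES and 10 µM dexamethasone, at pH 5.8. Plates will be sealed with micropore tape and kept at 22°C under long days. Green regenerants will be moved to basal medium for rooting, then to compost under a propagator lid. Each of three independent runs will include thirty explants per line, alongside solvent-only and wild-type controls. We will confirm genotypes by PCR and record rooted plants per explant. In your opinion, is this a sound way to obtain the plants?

What you ultimately count here is a rooted plant growing in compost, which is also the material you need, so there is little room for a misleading signal. Green tissue alone would be weaker evidence, because Arabidopsis roots can green in the light and callus can green without forming a shoot. Neither would pass through rooting and establishment as a plant.

Plants could conceivably arise without the induced factors if a piece of shoot apex came along with an excised root. That would happen on solvent-only and wild-type plates too, whereas clean roots on hormone-free medium should produce little except more root. The solvent control also reveals leaky transgene activity, and the wild type checks for effects of dexamethasone itself. PCR shows only that the constructs are present, but the comparison with these controls supplies the evidence that induction worked.

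Both PLT1 and WOX5 are associated with root stem cells, so one might fear getting only roots. However, root stem cell identity is closely tied to regenerative competence, making their combined induction a plausible route to whole plants. Continued expression could hold tissue in an immature state, but your transfer to basal medium removes the inducer before normal growth is required. Silencing or weak expression could reduce yield in one line, and using three lines limits that risk. Any shortfall would be obvious in your count of rooted plants per explant. Micropore tape allows gas exchange, and the propagator lid protects against drying after transfer.

Insertion effects or changes acquired during regeneration might influence fertility. Those bear on the comparisons in the later study, for which seed-grown plants of the same stable lines remain available, and they do not compromise this way of producing the material.

I would go ahead as planned. I am fairly confident that the method is sound, and the main remaining risk is uneven yield among lines, which your records would show directly.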